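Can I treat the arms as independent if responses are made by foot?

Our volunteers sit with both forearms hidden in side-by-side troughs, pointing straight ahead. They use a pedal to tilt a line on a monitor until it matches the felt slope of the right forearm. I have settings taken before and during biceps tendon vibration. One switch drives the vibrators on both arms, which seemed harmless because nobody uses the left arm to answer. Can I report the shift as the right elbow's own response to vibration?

Best answer: Not yet. The pedal removes the left arm from the response, but the brain still receives its signals. With parallel forearms, vibrating the left biceps too takes roughly 2–3°, or a fifth, off the right arm's extension illusion. The brain probably draws partly on the difference between the spindle signals of aligned arms.

The main fix is to turn the left trough outward by about 90° at the same elevation, which largely removes the influence. To verify this on your rig, wire the vibrators separately and proceed as follows.

1. Always vibrate the right biceps. Combine left arm parallel or outward with left vibrator on or off, and randomise at least three repeats of each combination.
2. Begin each trial with both arms at the test angle, contracting their flexors for three seconds at 30–50% effort.
3. Take a baseline setting. Vibrate at 70–80 Hz and about 1 mm for 30 seconds, then take another before switching off.
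4. Rest until baselines recover, since most of the illusion can linger half a minute later.
5. Using degrees above horizontal, calculate illusion = baseline − vibrated setting. For each person and posture, calculate reduction = one-arm illusion − two-arm illusion.
6. Test for a larger reduction with parallel arms through the repeated-measures posture-by-vibration interaction. Use pilot variability in the paired differences to size the sample for 2°.
7. Have people judge the vibrated left arm in both postures. Similar illusions suggest that turning it has not weakened the stimulus.
8. As a cross-check, vibrate both parallel arms, take a setting, and stop or continue the left vibrator for 30 seconds. Expect about 3° more extension after stopping.

These sizes rest on limited evidence from young men's right arms, so let your own pedal data settle the number.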